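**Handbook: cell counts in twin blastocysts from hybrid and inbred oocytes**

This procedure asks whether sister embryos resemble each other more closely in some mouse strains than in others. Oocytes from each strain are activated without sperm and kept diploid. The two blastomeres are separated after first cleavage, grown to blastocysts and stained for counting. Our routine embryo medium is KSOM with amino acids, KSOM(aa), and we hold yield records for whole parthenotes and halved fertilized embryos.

1. Start with SAGE 1-Step, a single-step human IVF medium. Split parthenotes can largely fail in KSOM(aa) even when whole parthenotes and halved fertilized embryos thrive, so neither record predicts yield.
2. For each strain, culture about 25 split parthenotes in SAGE and 25 in another medium, sharing activation batches. Evidence is limited to B6C3F1 oocytes, homemade KSOM(aa) and atmospheric oxygen in one laboratory.
3. Score pairs giving two blastocysts at 72 hours, because surviving separation proves little.
4. Only then fix animal numbers, using that fraction's lower confidence bound.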